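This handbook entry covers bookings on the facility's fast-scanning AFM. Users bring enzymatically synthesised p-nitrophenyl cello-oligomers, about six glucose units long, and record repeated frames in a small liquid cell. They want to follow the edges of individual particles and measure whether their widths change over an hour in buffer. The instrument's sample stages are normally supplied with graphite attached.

1. Replace the graphite with freshly cleaved mica, which shows rigid sheets. Graphite gives soft, round, badly tracked features of similar height, so correct thickness cannot vouch for edges.
2. Spread 60 µL/cm² of aqueous suspension at about 4 mg/mL and air-dry for 16 hours. Rinse with water and rehydrate in 50 mM sodium acetate, pH 5.0. Never-dried deposition is untested.
3. Tap gently and check outlines with slow rescans, because the tip can move sheets and evidence for this preparation is limited.
4. Report widths as mica-bound, dried and rehydrated, since preparation may affect them.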